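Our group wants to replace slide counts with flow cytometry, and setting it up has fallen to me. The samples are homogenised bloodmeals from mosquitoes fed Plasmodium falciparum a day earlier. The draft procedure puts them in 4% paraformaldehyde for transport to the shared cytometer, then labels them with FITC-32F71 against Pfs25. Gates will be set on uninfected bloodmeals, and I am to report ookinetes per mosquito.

Changing the instrument does not change the chemistry. This clone apparently fails to bind paraformaldehyde-fixed ookinetes, so my gate could stay empty however many are present, and uninfected samples would look perfectly correct. I will first split a known infected homogenate and compare unfixed with fixed staining under the microscope in containment. Staining before fixation might work, but needs the same test. Until a route passes, I will count air-dried smears on coated slides, fixed for two minutes in ice-cold acetone before staining.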